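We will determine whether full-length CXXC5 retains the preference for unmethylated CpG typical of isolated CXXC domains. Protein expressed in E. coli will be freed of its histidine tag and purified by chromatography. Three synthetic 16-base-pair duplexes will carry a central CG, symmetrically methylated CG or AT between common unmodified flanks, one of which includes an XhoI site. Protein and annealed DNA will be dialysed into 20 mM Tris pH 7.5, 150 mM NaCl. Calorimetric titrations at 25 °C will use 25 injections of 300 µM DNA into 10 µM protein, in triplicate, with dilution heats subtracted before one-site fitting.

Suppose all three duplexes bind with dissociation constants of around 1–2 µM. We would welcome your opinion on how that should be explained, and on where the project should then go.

Equal affinities would seem to say that full-length CXXC5 ignores both CpG and its methylation, but that requires the central position to be the only available CpG. The XhoI recognition sequence is CTCGAG, which contains one. Because the flanks are common and unmodified, all three duplexes carry an unmethylated CpG, including your methylated and AT controls.

That is enough to explain the result. A CXXC domain recognises the CpG and only a few neighbouring bases, and 1–2 µM is a plausible affinity for such a site. A fully selective protein would bind the flank in every duplex. The extra central site in the CG duplex might change the apparent affinity by only about twofold or raise the stoichiometry, and on 16 base pairs two proteins may not fit together. Nonspecific binding by the basic protein is also possible, but these titrations cannot separate it from binding at the XhoI site, and subtracting dilution heats does not help.

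I would not conclude that selectivity has been lost. The likeliest explanation is that CXXC5 retains its preference and is binding the shared flanking CpG. Compare the fitted stoichiometries and enthalpies for hints, then remake the three duplexes with CpG-free flanks, checking the junctions too, and repeat the titrations. I would expect the central CG duplex to keep micromolar binding, with the methylated and AT versions binding much more weakly. Only if those still bind equally should you pursue contributions from the rest of the protein, by comparing it with the isolated CXXC domain.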